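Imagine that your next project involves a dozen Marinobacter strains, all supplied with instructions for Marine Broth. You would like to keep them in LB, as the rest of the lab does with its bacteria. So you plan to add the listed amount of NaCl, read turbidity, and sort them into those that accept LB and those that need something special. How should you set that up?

Include LB at 8% and 2% total NaCl alongside the listed level. My reason comes from Halomonas, where 8% is the starting point and 2% the fallback. About a fifth of those strains won't grow in LB at their recommended salt, usually ones listed at 5% or under, and going to 8% rescues some three quarters of these low-salt failures with nothing else added. So an empty well doesn't prove that a nutrient is missing. Yours is another genus, which makes this something to check. Run all three levels before calling any strain fussy.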